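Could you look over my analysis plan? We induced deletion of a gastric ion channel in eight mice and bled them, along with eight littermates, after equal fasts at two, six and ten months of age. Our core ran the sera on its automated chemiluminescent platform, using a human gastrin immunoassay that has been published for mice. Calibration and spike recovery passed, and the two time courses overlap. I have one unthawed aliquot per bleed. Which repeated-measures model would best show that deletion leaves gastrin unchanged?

Before choosing a model, find out whether this assay can see raised gastrin in a mouse. A human kit with mouse citations can miss even established hypergastrinaemia, and repeated bleeds would simply repeat the miss. The evidence is thin, concerning one ELISA with no established cause, but your platform also depends on antibodies detecting the mouse hormone. Human calibrators and spikes do not test that.

1. Keep your remaining aliquots at −80 °C until the assay has been checked.

2. Obtain sera from about four mice with established high gastrin, such as mutants unable to secrete acid, and four matched normal mice. This matters most. Sustained, strong proton pump inhibition will serve if you verify acid suppression.

3. Match the controls for age and fast them equally. Put blood straight on ice, separate it cold and freeze the serum at −80 °C.

4. Have the core run them in duplicate, with spikes and serial dilutions. Dilute high serum into the normal range, because detecting a huge rise does not prove that a doubling is detectable. Linearity alone is insufficient, since a cross-reacting substance can also dilute linearly.

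5. Calculate the control fold change as exp(mean ln positive − mean ln normal). Form a Welch interval on the logs and exponentiate its limits. Require clear separation of roughly the expected size.

6. If separation is missing or strongly compressed, your time courses are uninformative, whatever the instrument checks say. Spend the reserved aliquots on a mouse-validated radioimmunoassay.

7. Once an assay passes, model log gastrin with genotype, age and their interaction, plus a random effect for mouse. Report ratios and intervals at each age, as a difference may emerge late.

8. Count parietal cells per gland at matched sites, or measure maximally stimulated acid secretion, which luminal pH reflects poorly. Normal gastrin despite reduced capacity calls for a second assay.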